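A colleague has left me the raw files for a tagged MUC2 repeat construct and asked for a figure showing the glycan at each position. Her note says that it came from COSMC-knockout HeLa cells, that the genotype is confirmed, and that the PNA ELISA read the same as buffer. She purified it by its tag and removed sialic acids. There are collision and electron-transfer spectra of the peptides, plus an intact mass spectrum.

I should search for Tn and core 1 together from the first pass. That means variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on Ser/Thr, in any mixture, with room for every site in these crowded repeats.

Her controls make Tn alone tempting, but she removed a chaperone and left C1GALT1 untouched. Perhaps some synthase folds anyway, although that idea is untested. MS can pick up traces of core 1 that give no PNA signal, and a narrow search would leave them unassigned, making my figure too uniform.

Other groups' findings go both ways, so this needs checking in each preparation. I will look for 162.0528 Da steps above the all-Tn peptides, matching hexose steps in the intact spectrum, and the 366.140 oxonium ion. Positions must come from electron-transfer fragments, because mass cannot separate core 1 plus Tn from galactosylated core 3. Anything unresolved gets labeled ambiguous.

I expect mostly Tn. If she needs material with no core 1, I will suggest deleting C1GALT1 and analyzing the new product.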